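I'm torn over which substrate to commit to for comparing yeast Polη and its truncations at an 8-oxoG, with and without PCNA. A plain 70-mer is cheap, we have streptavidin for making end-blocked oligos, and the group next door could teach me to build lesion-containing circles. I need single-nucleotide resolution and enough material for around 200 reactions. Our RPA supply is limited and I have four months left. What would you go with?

I'd go with the streptavidin-blocked oligos. They retain PCNA, give single-nucleotide resolution and need little or no RPA. PCNA slides off a plain 70-mer, while circles consume RPA and could take much of your four months. They are only worthwhile for following synthesis over long distances.

Order a PAGE-purified 70 to 90-mer with biotin at both ends, plus a matching undamaged template. Anneal a labelled primer to give at least 30 base pairs of duplex, ending a few bases before the lesion for bypass assays or immediately before it for insertion kinetics. Two hundred 10 µL reactions at 10 nM use just 20 pmol, so one synthesis is plenty.

Add the DNA to about a tenfold excess of streptavidin to limit cross-linking. Start with 10 to 20 nM RFC, 50 nM PCNA trimer and 1 mM ATP, load for five minutes at 30 °C, then add about 1 nM Polη and dNTPs. Resolve products on a 12 to 15% urea gel.

Establish RFC-dependent stimulation with full-length enzyme first, trying more salt or a little RPA if it is weak. Yeast Polη's PIP motif is at its extreme C terminus, so truncations there may lose stimulation while bypassing normally. Compare each with its own reaction lacking PCNA. If one extends less with PCNA, clamp loading may be obstructing the primer end. That is uncertain for the yeast enzyme, so check whether the drop needs RFC and also occurs on the undamaged template.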